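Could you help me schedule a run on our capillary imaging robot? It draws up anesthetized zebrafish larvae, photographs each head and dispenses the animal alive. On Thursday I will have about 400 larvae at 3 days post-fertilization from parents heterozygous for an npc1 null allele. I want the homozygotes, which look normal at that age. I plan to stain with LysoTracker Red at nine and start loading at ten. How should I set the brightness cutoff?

Move loading to just after noon. At ten, every larva will be full of dye, with mutants only slightly ahead, so no cutoff will divide them cleanly. The robot needs the difference that appears later, when siblings have lost their signal and mutants still hold theirs.

Stain for one hour in 1 µM LysoTracker Red, protected from light, and include a separate dish of known wild types. Rinse three times, then hold the fish in dye-free egg water for two hours in darkness at 28.5°C. Stagger the batches so that each reaches the capillary after the same wait.

Load the wild types first and image the olfactory placodes, just ahead of the eyes. If these still glow, change the water and delay the run. Once they are dim, set your cutoff above their range and collect larvae with strongly fluorescent placodes.

Expect roughly 100 positives. Many more would suggest unfinished washout. The timing has limited supporting evidence, so genotype some accepted and rejected larvae before trusting the robot's choices.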